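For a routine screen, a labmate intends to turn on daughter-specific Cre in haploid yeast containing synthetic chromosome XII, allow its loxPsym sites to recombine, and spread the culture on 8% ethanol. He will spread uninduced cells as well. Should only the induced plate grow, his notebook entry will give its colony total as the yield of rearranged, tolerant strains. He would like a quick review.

That total would overstate the yield. Under these conditions, this yeast produces many survivors with no detectable rearrangement even when the control is blank, and PCR finds changes in only about a quarter. He should compare PCR products across loxPsym sites with the parent's and sequence several negatives. To enrich for rearranged clones, he should select for ethanol growth together with a marker heritably activated by Cre. Attributing tolerance to any change also requires backcross mapping and reconstruction in the parent. Until they are genotyped, he should record the colonies as candidates.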